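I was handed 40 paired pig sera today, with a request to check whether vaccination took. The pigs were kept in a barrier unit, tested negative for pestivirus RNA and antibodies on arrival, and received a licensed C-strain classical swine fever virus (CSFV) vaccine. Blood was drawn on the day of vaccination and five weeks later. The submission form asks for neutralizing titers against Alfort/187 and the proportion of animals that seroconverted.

My first question is whether one test strain is enough. It would not be if I were identifying an unknown pestivirus from sheep antibodies. There, a CSFV-related ovine virus can produce low titers against genotype 1 and look like border disease, so I would want genotype 2 strains on the first set of plates.

Here I know what the animals encountered. They started clean, stayed behind a barrier and received C-strain, which belongs to genotype 1 just as Alfort/187 does. I am not ranking candidate viruses, and the test strain suits the response I need to measure. Extra genotypes would address breadth of neutralization, which nobody has asked about.

I will use Alfort/187 as requested. Both samples from each pig go in the same run, in twofold dilutions to endpoint, alongside positive and negative sera, cell controls and a back-titration. I will count pigs that move from negative to above our validated cutoff, divide by the number with valid pairs, and report that proportion with the individual titers. Any apparent nonresponder gets a repeat test.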